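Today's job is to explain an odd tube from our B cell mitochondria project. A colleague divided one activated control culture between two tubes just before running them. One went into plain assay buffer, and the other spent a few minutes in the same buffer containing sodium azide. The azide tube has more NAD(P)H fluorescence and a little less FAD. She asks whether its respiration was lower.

I read this as ordinary respiratory inhibition. Had these cells activated with a persistent mitochondrial DNA defect, poor respiration might instead have come with low NAD(P)H and a raised ratio, something I would test directly because labs report it inconsistently. But these tubes shared a culture until minutes before reading. Azide blocks complex IV, leaving NADH unoxidized. I will calculate FAD/(NAD(P)H+FAD) from each tube's medians, report the lower value as consistent with reduced respiration, and suggest azide-free buffer for her next run.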